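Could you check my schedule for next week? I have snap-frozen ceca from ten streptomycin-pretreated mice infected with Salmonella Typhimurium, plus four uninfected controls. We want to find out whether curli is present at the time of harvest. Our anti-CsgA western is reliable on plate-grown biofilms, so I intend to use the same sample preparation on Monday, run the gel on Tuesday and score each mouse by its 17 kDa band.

Move the gel to Friday. The single acid treatment used for biofilms can leave cecal curli trapped in the well, making positive mice look negative. Suspend each washed, SDS-insoluble tissue pellet in 500 µL of 90% formic acid under a hood, freeze for 1 hour at −80°C, and lyophilize for 24 hours in acid-compatible equipment. Complete this cycle three times with fresh acid, controls included. Transfer the wells too, and look for dimer as well as monomer. If an infected sample stains only at the well, give it further cycles before scoring.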